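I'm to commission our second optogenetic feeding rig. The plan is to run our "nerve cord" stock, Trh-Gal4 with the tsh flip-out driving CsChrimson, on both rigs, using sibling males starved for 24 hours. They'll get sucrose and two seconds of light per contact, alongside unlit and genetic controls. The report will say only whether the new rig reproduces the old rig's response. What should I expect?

That stock's nickname rests on one marker, and markers can bring in unintended cells whose properties get pinned on the intended ones. A zebrafish macrophage reporter does this by also collecting neutrophils, whose genes then pass as macrophage genes. Our flies can carry effector in lateral subesophageal brain neurons, possibly sugar-responsive, and posterior lateral protocerebral ones, so their longer sips belong to those cells and the cord together.

But this only causes an error if I say which neurons are responsible, and I'm comparing machines. Both get the same genotype, brain cells included.

I'll run it as planned. I expect modestly longer sips under light, and if the new rig works, its estimate should agree with the old one's within sampling error.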